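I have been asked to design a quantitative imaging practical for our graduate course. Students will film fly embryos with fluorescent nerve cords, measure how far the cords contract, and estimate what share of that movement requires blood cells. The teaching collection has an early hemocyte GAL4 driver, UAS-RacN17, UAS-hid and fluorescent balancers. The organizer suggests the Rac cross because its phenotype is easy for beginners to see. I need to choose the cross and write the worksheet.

The students' calculation needs an embryo without hemocytes. Would the Rac cross give them one? It would clear the cord, but the cells would be sitting in the head, still secreting collagen IV. Such embryos develop herniated guts and distorted cords, and they barely condense, whereas embryos with no hemocytes still shorten somewhat. Part of that conspicuous phenotype is added injury, and the class would count it as a need for hemocytes. I have to get rid of the cells.

1. I will cross the early driver to UAS-hid, using a cord marker that is independent of GAL4 and a marked homolog to identify control siblings.

2. I cannot assume that hid kills soon enough. I will stain a parallel collection for hemocytes at stages 13–14 and again later, counting across the whole embryo. The head matters most, since a bare cord could also mean stranded cells. If possible, I will confirm that collagen IV is low on the cord without anterior buildup.

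3. If cells survive, I will strengthen expression or order a serpent allele that prevents their formation. Otherwise, we must report partial depletion and a probable underestimate.

4. Students will score gut herniation, kinks and apparent breaks before and throughout filming, report the frequencies, and treat affected embryos separately.

5. They will record length and tail position every few minutes from stage 15. At matched ages, they will compare the fast tail-to-head phase, lasting about three hours, and the slow symmetric phase, lasting about nine.

6. They will calculate S = (initial length − final length)/initial length, followed by 1 − S(depleted)/S(control).

The worksheet should explain that this fraction covers everything hemocytes do, including clearing corpses. The evidence that trapping exaggerates it rests on few embryos, so one bench can film the Rac cross alongside ours and check.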